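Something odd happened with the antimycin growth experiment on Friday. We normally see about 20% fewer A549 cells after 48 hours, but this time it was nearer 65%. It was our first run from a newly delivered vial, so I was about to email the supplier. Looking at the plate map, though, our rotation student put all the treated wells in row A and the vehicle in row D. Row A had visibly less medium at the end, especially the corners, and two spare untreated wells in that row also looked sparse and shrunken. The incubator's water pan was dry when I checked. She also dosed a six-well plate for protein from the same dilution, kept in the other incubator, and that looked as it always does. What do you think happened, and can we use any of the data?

This is almost certainly evaporation, so I'd hold off emailing the supplier. The dry pan let the edge row lose medium, concentrating the salts and drug. The untreated wells in row A suffered too, while the same dilution behaved normally in the other incubator, which argues against a stronger vial.

I wouldn't use the growth data, because treatment and position are completely confounded, and two spare wells can't support a correction. The protein samples should be fine, provided their vehicle control was on the same plate.

For the repeat, I'd make these changes:

- Refill the pan with sterile water, let the humidity recover overnight, and put it on a weekly checklist.
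- Fill the perimeter wells with PBS or medium and use only the inner wells.
- Spread treated and vehicle wells across rows and columns.
- Include the old antimycin alongside the new, if any remains.

You should be back near 20%. If you still see 65% with healthy controls, check the stock calculation and run a short dose response before contacting the supplier.

Warn anyone else who had plates in that incubator last week. It's also worth telling your student that the dry pan was the main problem, and that her plate map let you work it out.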